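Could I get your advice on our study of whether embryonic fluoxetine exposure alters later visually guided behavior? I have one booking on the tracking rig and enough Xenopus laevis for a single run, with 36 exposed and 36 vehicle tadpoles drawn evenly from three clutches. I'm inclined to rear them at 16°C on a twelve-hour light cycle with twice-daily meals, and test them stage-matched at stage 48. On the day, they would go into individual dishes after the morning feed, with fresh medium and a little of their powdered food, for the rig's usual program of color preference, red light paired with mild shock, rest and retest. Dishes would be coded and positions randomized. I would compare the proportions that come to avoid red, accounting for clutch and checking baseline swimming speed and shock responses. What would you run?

With only one run, the outcome to fear is that your vehicle tadpoles fail to learn, leaving nothing against which to measure fluoxetine. The food in the dishes might look like a threat, since it could cloud the water, confuse tracking or distract the animals. A heavy dose might, but a little powder in fresh medium is unlikely to. By stage 48, tadpoles have largely used up their yolk and feed almost continuously, so a morning meal alone may not carry them through training, rest and retest. I think removing the food carries the greater risk, because hunger could change their swimming just when you need to measure avoidance.

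Rearing at 16°C will slow development, but it is within their tolerated range, and stage matching guards against mistaking a drug-induced delay for a behavioral effect. Twice-daily meals and a regular light cycle should give you reasonably uniform animals. Fluoxetine could alter activity or shock sensitivity and so mimic poor learning, but you already measure both, and the initial preference test will reveal any existing dislike of red. Coding and randomization deal with observer bias and differences between rig positions.

Your numbers limit what you can conclude. With 36 per group, you have a good chance of detecting a difference of roughly 30 to 35 percentage points, while a subtler one could easily be missed. Splitting the animals among feeding or temperature conditions would only weaken that comparison. Three clutches also give limited reach across families, although drawing both groups evenly from them keeps the comparison fair.

I would run exactly what you describe, including the morning feed and the little powdered food in each dish.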